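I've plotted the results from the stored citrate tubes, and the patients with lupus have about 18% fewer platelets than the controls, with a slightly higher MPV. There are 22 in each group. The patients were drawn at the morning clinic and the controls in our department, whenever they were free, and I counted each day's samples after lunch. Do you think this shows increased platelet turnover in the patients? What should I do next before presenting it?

Not yet, because storage could produce both findings. In citrate, counts often fall over a few hours as platelets clump, and measured MPV can rise. The fall is larger if tubes wait on a mixer, even a gentle one. Your morning patient samples probably waited longer than the controls. Lower counts are common in lupus, though, so some of the difference may be real.

First, plot count and MPV against time from draw to analysis, marked by group, and compare any routine EDTA counts from the same clinic visits. Then count citrate from a few patients and controls immediately, at 15 minutes and at two and four hours, keeping the tubes still or mixed as you did originally and checking films for clumps.

If delay or mixing matters, repeat in EDTA at a fixed interval, say one hour, with morning draws for everyone. Add the immature platelet fraction, which reflects turnover better, and note medications. Meanwhile, present the difference as preliminary, with the timing and handling stated.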